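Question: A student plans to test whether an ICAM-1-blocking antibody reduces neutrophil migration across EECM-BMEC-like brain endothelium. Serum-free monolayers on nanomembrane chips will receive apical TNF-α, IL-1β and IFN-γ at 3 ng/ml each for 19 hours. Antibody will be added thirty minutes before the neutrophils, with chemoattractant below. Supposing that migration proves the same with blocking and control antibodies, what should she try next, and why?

Model answer: The design includes a lengthy preparatory treatment, with no evidence that the cells withstand it. A step meant only to ready a sample can injure it, and the measurement then reflects that injury. For example, recovering heme from yeast with the customary concentration of pyridine overstates how much they have reduced, probably because damaged cells leak reducing compounds.

Here the preparatory step is cytokine stimulation. Where it strips away endothelium, neutrophils have no need of endothelial ICAM-1, and large gaps may also flatten the attractant gradient. The antibody's effect would be underestimated, and she might wrongly decide that ICAM-1 is dispensable. More antibody would not help.

She should cut the cytokine dose a few hundredfold. For unknown reasons, these cultures lose cells overnight at 50 to 100 pg/ml each, and even 25 pg/ml disrupts most barriers, whereas transmigration already rises at 1 pg/ml. She should compare 0, 1, 10, 25, 50 and 100 pg/ml for the same 19 hours, first examining each whole live membrane by phase contrast. Because a leaky layer can look complete, she should also measure lucifer yellow passage, and then check ICAM-1 and nuclear counts. She can then repeat the antibody test on continuous, activated monolayers, starting with 10 pg/ml.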